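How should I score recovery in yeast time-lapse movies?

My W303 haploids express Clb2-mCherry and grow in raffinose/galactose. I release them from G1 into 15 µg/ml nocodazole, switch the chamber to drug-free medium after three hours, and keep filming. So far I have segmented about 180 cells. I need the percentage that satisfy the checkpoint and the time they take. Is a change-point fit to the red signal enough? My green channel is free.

A change point gives you the time of APC/C activation, but it cannot tell you whether the checkpoint was satisfied. Under conditions like yours, expect somewhat over half of the cells that fully degrade Clb2 to begin with Mad2 still on kinetochores. They are slipping despite the washout. Reattachment can take an hour, and modelling suggests that the arrest weakens as unattached kinetochores dwindle, letting random fluctuations trigger exit.

Use your green channel for Mad2-GFP and repeat the movies.

1. Record both colours from G1 onward, taking about eleven Mad2 planes spaced 0.3 µm apart.
2. Subtract background from Clb2, average over mother and bud, smooth the trace, and mark the beginning of the sustained fall.
3. List arrested cells and partial degraders separately. A loss of less than half the signal in 90 minutes is a reasonable definition of partial.
4. Deconvolve the Mad2 stacks, make maximum projections, and run a Laplacian-of-Gaussian filter. The highest value in each cell is its localization index.
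5. Put the cutoff at 1.1 times the largest G1 index.
6. Read the index at the frame where Clb2 starts falling. Above the cutoff, score slippage, and below it, score satisfaction. This is the decisive step, since neither a long wait nor a completed division separates the two.
7. Repeat the scoring with slightly different cutoffs, then report the fraction and timing of each class.

As a cross-check, follow a fluorescently marked chromosome through nuclear division. If its error frequency is p, the fraction of cells with any error is 1 − (1 − p)^16, assuming all sixteen behave alike and independently. A value near your slippage fraction is supportive, without proving that every slipping cell missegregates.

Mad2 is only a proxy for attachment, and the expected proportion rests on one protocol, so rely on your own count. Meanwhile, label the red-only results "onset of Clb2 degradation (APC/C activation)", adding that attachment is unknown and slippage may predominate.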